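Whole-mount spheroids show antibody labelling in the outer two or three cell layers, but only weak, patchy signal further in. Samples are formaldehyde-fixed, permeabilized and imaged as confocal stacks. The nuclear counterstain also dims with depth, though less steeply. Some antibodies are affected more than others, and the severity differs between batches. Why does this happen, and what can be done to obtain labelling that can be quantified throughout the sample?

The main cause is probably limited antibody penetration, compounded by light scattering, which also dims the counterstain. Abundant antigens capture antibody in the outer layers, explaining differences between antibodies, while spheroid size, compactness and fixation can explain batch variation.

To separate the causes, cryosection a stained spheroid. A persistent bright rim excludes a purely optical effect. Then stain central sections directly: uniform labelling confirms poor penetration, whereas a remaining gradient suggests real biology, such as a hypoxic or quiescent core.

Standardize spheroid size and fixation, starting with 4% formaldehyde for 30 to 60 minutes. Permeabilize in 0.5 to 1% Triton X-100 for several hours or overnight. Incubate each antibody for two to three days with agitation and detergent, at room temperature or 37°C with azide, and wash for a day after each. If a sharp staining front remains, increase antibody concentration and volume, or use Fab fragments or nanobodies.

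Reduce optical loss by clearing, for example in fructose-glycerol, with an objective suited to the medium's refractive index. Normalizing to the nuclear stain corrects attenuation only approximately and cannot correct penetration.

Before quantifying, validate each antibody's radial profile against directly stained sections. Where they still disagree, quantify the sections.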